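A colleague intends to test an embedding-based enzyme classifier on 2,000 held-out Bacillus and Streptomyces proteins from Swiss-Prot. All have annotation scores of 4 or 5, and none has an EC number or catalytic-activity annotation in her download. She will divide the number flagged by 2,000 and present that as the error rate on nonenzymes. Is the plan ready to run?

Counting every flag as an error assumes these proteins are inactive, which high annotation scores cannot certify. Only about 60% of such microbial entries have a supported noncatalytic role, and some have current catalytic annotations.

She should grade all 2,000 from current records, blind to predictions and watching for inhibitors, pseudoenzymes and noncatalytic subunits. The grades are explicitly catalytic, probably catalytic, supported noncatalytic and uncertain. She should then compare their sizes and mean enzyme probabilities. Approve the run with that addition, and rename her figure "positive calls among proteins lacking enzyme annotation".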